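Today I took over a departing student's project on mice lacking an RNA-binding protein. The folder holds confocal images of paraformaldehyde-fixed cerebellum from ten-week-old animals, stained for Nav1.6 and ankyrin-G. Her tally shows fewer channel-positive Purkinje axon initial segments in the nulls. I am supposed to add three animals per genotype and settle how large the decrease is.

More mice prepared the same way would only repeat any detection bias. Nav1.6 can go unseen after paraformaldehyde or with a mediocre antibody, and the nulls could be affected more than controls. There may be no decrease at all, so even writing "less Nav1.6" has to wait for new staining.

My animals will get PBS and then glyoxal fixative (3% glyoxal, 0.75% acetic acid, 20% ethanol, pH 5.0), with an overnight postfix. I do not know whether changing fixative alone is enough, so I will also titrate candidate antibodies on wild types until almost no Purkinje segments are negative.

I need a clearer landmark too, given all the ankyrin-G in the granule layer. Kv1.2 will show the basket cell pinceau wrapping each segment, provided the nulls still form one. For every mouse I will divide Nav1.6-positive segments by Kv1.2-located segments and multiply by 100, keeping the old counts separate.

If both genotypes come out near 100%, I will report that the deficit was not confirmed. That would still leave channel amount and function open.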